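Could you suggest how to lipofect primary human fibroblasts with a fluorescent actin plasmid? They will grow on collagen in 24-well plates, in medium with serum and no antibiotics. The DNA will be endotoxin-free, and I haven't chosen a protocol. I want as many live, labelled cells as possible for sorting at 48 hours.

Most people would ask about bacterial contaminants in the DNA, but your endotoxin-free preparation covers that. I would think about loading living cells with foreign material just before you need them healthy. Cells react to preparation, even when it seems gentle. Tissue dissociated on ice for RNA sequencing, for instance, can still switch on heat shock genes that then pass for native expression.

Your fibroblasts could likewise react to the complexes, leaving you with few cells and the impression that they take up DNA poorly. In sensitive cancer lines, much of the loss is caspase-dependent apoptosis, and blocking it raises both survival and the expressing fraction. That isn't established for primary cells, so run a pilot.

Add the pan-caspase inhibitor Q-VD-OPh at 10, 30 or 100 µM, 20 minutes before the complexes, and leave it in until 48 hours. Use triplicates, with matched DMSO and untransfected controls. Pool floating and attached cells and count those that are alive and fluorescent. If that number rises, adopt the lowest fully effective dose.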